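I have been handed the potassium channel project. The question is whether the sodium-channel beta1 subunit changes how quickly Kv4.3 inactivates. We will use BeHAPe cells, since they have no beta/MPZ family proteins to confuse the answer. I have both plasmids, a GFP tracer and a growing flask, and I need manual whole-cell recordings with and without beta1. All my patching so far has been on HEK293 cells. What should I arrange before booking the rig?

Each trace comes from an isolated cell whose membrane has sealed tightly to glass, so my data depend on how I separate the cells. My usual fresh medium and trituration would make BeHAPe cells bleb, which can prevent gigaohm seals. Adding beta1 will not cure that, so both groups need the same care.

Conditioned medium sets my start date. I will grow the cells to confluence in IMDM with 10% serum, leave them another week, filter the medium at 0.22 µm and refrigerate it.

A day after transfection, I will lift the cells with Versene, then wash and resuspend them in that medium. They will go straight through 10 µm nylon mesh, whose cell-sized pores do the separating so that I hardly need to pipette. I will plate several sparse plastic dishes, still in conditioned medium, and record 12–16 hours later. Each dish gets about 30 minutes in bath solution.

This advice rests on one laboratory's qualitative experience and helps only partly. I will check for smooth membranes and run a pilot before promising numbers.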